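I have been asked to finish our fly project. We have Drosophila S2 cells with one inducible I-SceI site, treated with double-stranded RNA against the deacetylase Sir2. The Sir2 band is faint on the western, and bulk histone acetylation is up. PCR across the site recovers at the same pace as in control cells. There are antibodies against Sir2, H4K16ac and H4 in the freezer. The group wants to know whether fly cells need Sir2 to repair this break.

What does that faint band tell me? It averages over the whole cell, as does bulk acetylation. One break may need so few molecules that the leftover Sir2 could supply it, perhaps a little late. Before interpreting normal repair, I need to see whether Sir2 and its activity are missing from the break for the entire repair period.

1. I will treat controls identically with non-targeting RNA and use them to choose sampling times, since handling may shift recruitment.

2. I will collect chromatin before induction, at its end, and provisionally 4, 16 and 24 hours later, taking western and repair PCR samples from the same cultures. The late samples matter because delayed arrival looks like absence early on.

3. I will immunoprecipitate Sir2, H4K16ac and total H4, with an IgG control and the same antibodies in both groups. Primers go beside the cut, so broken molecules count, and at a distant locus.

4. With signals as percent input, I will calculate residual occupancy at each time as (knockdown signal − its IgG) / (control signal − its IgG), but only where the control clearly exceeds background.

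5. I will compare with uncut cells to identify recruitment, divide H4K16ac by total H4, and confirm that both groups were cut comparably.

6. I will check that protein and mark agree. Effective depletion should leave Sir2 near background and acetylation high throughout. Late Sir2 with falling acetylation would suggest that working enzyme still gets there.

If it does, I will write, "Repair was unchanged at the depletion achieved, and the requirement remains unresolved." That is also all I can write today, and more replicates would not change it. Nor would residual Sir2 prove that it drove repair. I would move to a knockout or degron and repeat these checks, calling Sir2 dispensable only if repair stays normal with its local function demonstrably suppressed.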